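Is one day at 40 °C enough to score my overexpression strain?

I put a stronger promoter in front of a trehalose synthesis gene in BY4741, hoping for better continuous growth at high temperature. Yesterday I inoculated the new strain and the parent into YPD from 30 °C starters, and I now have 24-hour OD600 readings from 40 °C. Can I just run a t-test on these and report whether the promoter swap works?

You would only be testing the first day after the shift. Strains can look identical for a day or two and then separate, so a negative answer now could be misleading. Leftover cell material from your starters is a possible cause, though neither the cause nor the timing is firmly known.

Set up five flasks per strain, each from a different colony's starter, with 20 mL of YPD at OD600 0.1. Run them at 200 rpm and 40 ± 0.5 °C, checking that your parent still grows there. At the same time each day, read every flask and seed its successor at 0.1. You need 0.1 × 20 / OD600 mL, topped up to 20 mL with new medium.

Do this for about seven passages, however dull the first two look. Graph the daily readings, and keep going if either strain is still rising or falling. Let the graph, rather than a p value, tell you when growth is stable.

Decide now to average the last three passages within each lineage. Your two-sided Welch's t-test then compares five independent means per strain.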